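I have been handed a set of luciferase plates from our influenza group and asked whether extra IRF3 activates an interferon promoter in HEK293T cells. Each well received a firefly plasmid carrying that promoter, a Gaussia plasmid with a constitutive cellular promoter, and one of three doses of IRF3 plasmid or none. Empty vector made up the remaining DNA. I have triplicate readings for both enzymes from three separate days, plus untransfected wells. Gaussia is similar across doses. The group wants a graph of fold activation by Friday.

A long reporter, a short reporter and a rising dose of helper plasmid remind me of minigenome assays. There, two RNA segments compete for viral polymerase, and supplying more polymerase without nucleoprotein can depress expression while making their normalised ratio look better. Gaussia cannot serve as a control in that arrangement, because it is one of the competitors.

My plasmid list settles the matter. The cell's own RNA polymerase II transcribes both reporters, and these wells contain no viral polymerase, nucleoprotein or viral segments. There is no balance between those proteins to upset. Gaussia also holds steady across doses, as I want a transfection control to do.

I will therefore normalise in the ordinary way. I will subtract the untransfected background from each reading and divide firefly by Gaussia for every well. Then I will divide each ratio by the mean ratio of that day's wells without added IRF3. After averaging the triplicates, I will plot the three daily values at each dose and label them as fold activation.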